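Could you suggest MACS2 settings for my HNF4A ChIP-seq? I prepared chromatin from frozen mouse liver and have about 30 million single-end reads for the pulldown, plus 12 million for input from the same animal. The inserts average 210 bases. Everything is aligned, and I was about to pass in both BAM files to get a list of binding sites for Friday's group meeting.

Run it twice, with and without `-c`, using `--nomodel --extsize 210 -q 0.05 -g mm` and removing blacklisted regions. Input replaces the ChIP's own neighborhood as the local background, so a sparse input can make noise significant and multiply your calls. Evidence on how often this happens is thin, so inspect the peaks gained with input separately. Do they rise above their flanks and carry the HNF4A motif more often than matched random regions? If so, keep the input. Otherwise, take the no-control list, dropping sites with obvious input pileups.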